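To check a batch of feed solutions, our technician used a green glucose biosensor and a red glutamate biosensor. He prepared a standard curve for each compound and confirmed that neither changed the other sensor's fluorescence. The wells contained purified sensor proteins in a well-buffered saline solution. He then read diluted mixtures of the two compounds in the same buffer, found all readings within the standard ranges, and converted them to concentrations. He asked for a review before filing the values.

His analysis is appropriate. Separate curves can mislead when living cells must convert a precursor into the sensed metabolite, because a second substrate may alter uptake, enzymes or physiology and amplify the response while giving no signal itself. These wells contain purified proteins that bind their ligands directly, so there is no metabolism through which that could happen.

He can read each channel against its own curve, multiply by the dilution factor, and file the concentrations with their usual uncertainty. There is no reason to add a search for interacting pathways.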